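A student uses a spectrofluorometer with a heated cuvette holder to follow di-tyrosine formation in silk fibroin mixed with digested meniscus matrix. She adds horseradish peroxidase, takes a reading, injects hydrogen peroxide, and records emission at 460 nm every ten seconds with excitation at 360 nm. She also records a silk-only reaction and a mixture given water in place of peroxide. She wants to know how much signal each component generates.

**1. Why does the usual subtraction of the initial reading or water control fall short?**

Both miss the background that matrix can lose once enzyme and peroxide act together. The fall lasts roughly ten minutes and deepens with more peroxide.

**2. Which cuvette should she add?**

She needs matrix alone, at matching concentration, with both reagents. Evidence on timing is thin, so she should locate its minimum herself and measure gains from there.

**3. Can she then apportion the mixture's signal?**

She can only compare its gain with the summed silk and matrix gains. Silk may lessen the loss or crosslink with matrix, so the contributions need not add.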